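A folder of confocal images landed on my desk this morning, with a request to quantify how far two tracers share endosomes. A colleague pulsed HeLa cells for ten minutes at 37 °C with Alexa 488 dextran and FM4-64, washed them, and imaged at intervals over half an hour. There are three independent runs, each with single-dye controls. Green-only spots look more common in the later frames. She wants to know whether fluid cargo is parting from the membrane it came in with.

Could the pulse itself have made the single-coloured spots? That is a worry in intact algae and plants, where the wall may retain dyes differently by size and charge. One tracer then reaches the membrane late, and the first vesicles carry only the other. With such material I would load both together on ice before allowing uptake.

These are HeLa cells, though. They have no wall, and the medium bathes the plasma membrane directly, so both tracers were available from the start. I have no reason to request a repeat with a long cold load.

I'll do the ordinary analysis. I'll use the single-dye controls to assess bleed-through and set thresholds, confirm channel registration, and make sure the later red signal hasn't simply bleached below detection. Then I'll count dextran-positive puncta in each cell, calculate the fraction that also contain FM4-64, and plot it against chase time for each run. If it falls consistently, I'll report that as evidence of sorting, which fits membrane recycling while dextran moves towards lysosomes.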